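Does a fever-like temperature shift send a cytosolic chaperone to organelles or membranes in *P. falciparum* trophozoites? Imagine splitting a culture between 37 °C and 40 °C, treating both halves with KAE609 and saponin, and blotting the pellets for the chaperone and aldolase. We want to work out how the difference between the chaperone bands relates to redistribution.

Write the pellet signal as P = R + fC, where R is organellar, membrane-bound or aggregated chaperone, C is cytosolic chaperone and f is its unreleased fraction. P equals R only when fC vanishes.

Aldolase loss cannot establish this. For one cytosolic enzyme at least, f stays positive at 100 nM KAE609, which can clear aldolase, but reaches zero at 1 µM while organellar signals persist.

Therefore compare 0, 100 nM and 1 µM for 2 h, using synchronized 30–34 h trophozoites, normal-sodium medium and validated saponin. Judge the heat effect at 1 µM.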